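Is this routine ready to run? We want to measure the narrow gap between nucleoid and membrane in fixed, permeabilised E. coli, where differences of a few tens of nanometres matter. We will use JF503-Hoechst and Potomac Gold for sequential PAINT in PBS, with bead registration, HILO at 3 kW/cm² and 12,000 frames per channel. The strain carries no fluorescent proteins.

Best answer. Your labels blink by arriving and leaving, so nothing has forced you to choose a medium for them. But a solution that isn't needed for blinking can still influence how much light each molecule gives, probably by changing conditions right around the dye. Localisation error grows as the photon count falls.

Both of your probes are dimmer in PBS than they could be. Both edges will therefore be needlessly blurred, and a thin gap could look like contact.

Make one change before starting. Prepare fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, setting the pH to 8.0 once the MEA is in. No oxygen scavenger is required. Expect JF503-Hoechst precision to improve from around 18 to 12 nm, and Potomac Gold to brighten too. The Hoechst probe's binding times stay similar, so possible thiol blinking is no reason to leave MEA out, and you have no photoactivatable protein to protect. Confirm the gain on one field in both buffers, washing three times between them, then use Tris–MEA for both channels.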